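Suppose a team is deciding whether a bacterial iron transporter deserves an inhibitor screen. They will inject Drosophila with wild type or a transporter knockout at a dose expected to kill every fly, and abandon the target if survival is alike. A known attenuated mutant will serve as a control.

**1. Would overlapping curves justify abandoning the target?**

No. In injected male flies, at least one Providencia alcalifaciens mutant resembles wild type at about 30 CFU but kills later and less often than wild type at about 10. The transporter knockout needs checking for similar behaviour.

**2. Would detecting the control settle it?**

No. The same dose can reveal one defect and miss another.

**3. What should the team do?**

They should lower the dose until a few flies survive wild type, match viable counts by plating, and keep the target until both strains are compared there.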